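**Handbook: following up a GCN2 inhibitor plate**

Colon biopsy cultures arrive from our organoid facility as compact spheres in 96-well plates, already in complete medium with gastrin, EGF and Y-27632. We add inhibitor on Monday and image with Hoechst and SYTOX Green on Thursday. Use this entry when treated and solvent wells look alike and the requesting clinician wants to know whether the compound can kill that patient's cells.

Most people would first cut the amino acids. That leaves Y-27632 in place, and this anti-death additive can wipe out the response. The effect has limited support and is not seen everywhere, so check it as follows.

1. Wash three-day-old spheres, then set up solvent and inhibitor both with and without Y-27632. This comparison matters most, because identical replicates cannot reveal a shared artefact.
2. Keep nutrients normal, since tight packing already deprives the centre.
3. Inspect the solvent wells for health, size and compaction, because withdrawal itself might alter them.
4. After 72 hours, measure core and rim dead-cell signal as integrated density − (object area × mean background). A rise over matched solvent only in additive-free wells points to masking. Confirm apoptosis with cleaved caspase-3.
5. Genotype TP53 and include a known wild-type responder, because cells lacking its function may escape anyway.
6. If nothing dies, test whether the compound blocks starvation-induced ATF4, which shows it is active. Survival in low glutamine settles nothing, as labs disagree over whether inhibition kills or rescues such cells.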